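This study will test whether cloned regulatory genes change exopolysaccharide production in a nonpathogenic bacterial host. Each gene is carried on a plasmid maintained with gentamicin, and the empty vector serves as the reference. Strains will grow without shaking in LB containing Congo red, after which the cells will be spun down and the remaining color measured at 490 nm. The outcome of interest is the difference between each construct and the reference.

Only assays run without gentamicin in any dye-containing culture or control will enter the analysis. Continuous selection is unsuitable because gentamicin can precipitate Congo red, and centrifugation removes precipitated and polysaccharide-bound dye alike. An antibiotic-matched blank is an unreliable correction, since less dye remains available and cells may alter precipitation.

Overnights will be grown under selection, pelleted and resuspended in antibiotic-free LB. Assays will start at OD600 0.05 with 40 µg/mL dye and any required inducer. At harvest, pellicles will be disrupted and samples centrifuged at 14,000 × g for five minutes.

The endpoint is percent bound, 100 × [1 − (S − B)/C], where S, B and C are the supernatant absorbances of the sample, its dye-free counterpart and cell-free dye medium, all incubated together. Values will be normalized to biomass if growth differs.

Because the evidence for precipitation is qualitative, cell-free medium will first be incubated and spun with and without each additive. The final recipe must give no red pellet or absorbance loss. Plasmid retention will be estimated as endpoint colony counts with gentamicin divided by counts without it. Substantial or unequal loss will prompt a shorter incubation.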